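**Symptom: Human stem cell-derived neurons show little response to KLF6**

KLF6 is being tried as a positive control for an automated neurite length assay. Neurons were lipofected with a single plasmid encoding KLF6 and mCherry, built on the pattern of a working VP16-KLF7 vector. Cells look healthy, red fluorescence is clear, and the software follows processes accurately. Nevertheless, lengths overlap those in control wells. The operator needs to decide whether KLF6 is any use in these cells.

**Possible cause**

Look on the plasmid map for a 2A peptide after KLF6. The KLF6-2A-mCherry arrangement can leave only about a third of the normal growth effect, although VP16-KLF7 works in that position. Nobody knows whether the roughly 20 residues left by 2A, incomplete separation or lower expression is responsible. Neither a bright reporter nor a band of the right size rules the problem out.

**Remedy**

The first two steps are the essential repair.

1. Rebuild the plasmid so that CMV drives wildtype KLF6 ending at its own stop codon, with no tag or VP16 domain.
2. Supply EGFP on a second plasmid. Each 500 ng of DNA should contain 100 ng of reporter and 400 ng of KLF6 plasmid. With good co-delivery, cells receiving only reporter cost you under a tenth of the effect.
3. Give control wells the same mixture and total DNA, with EBFP replacing KLF6 in the same backbone.
4. Include cultures with modest baseline growth. For rat cortex, that means about postnatal day 7. You will have to find a suitable stage for human cells.
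5. Wait two to three days, then trace βIII-tubulin in at least 200 EGFP-positive neurons per condition. Compare culture means from three or more independent differentiations.
6. Verify by immunostaining that green neurons contain extra KLF6, and change the ratio if overlap is poor.

**Interpreting the repeat**

Run the old plasmid alongside. If untagged KLF6 increases mean length, compute (linked − control)/(untagged − control), and keep the linked version only if the answer is near one. If untagged KLF6 also fails despite good expression, these neurons may not respond under your conditions.

This warning rests on limited evidence from rat neurons. Many proteins tolerate 2A, and reporter-first or IRES versions of KLF6 would need their own check.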